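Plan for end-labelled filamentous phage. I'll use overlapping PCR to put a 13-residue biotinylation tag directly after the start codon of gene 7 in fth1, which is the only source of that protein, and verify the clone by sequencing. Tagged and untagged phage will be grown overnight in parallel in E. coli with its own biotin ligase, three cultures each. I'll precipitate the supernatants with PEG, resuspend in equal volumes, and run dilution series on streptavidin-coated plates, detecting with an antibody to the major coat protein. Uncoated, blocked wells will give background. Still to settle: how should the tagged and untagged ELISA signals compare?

Your ELISA signal needs something that both stays on the plate and carries the major coat protein. A single accessible biotin can anchor a virion, whose thousands of coat subunits then provide ample signal. The host's own biotinylated protein would not be detected by your antibody. Without any phage biotinylation, both preparations would show only nonspecific sticking, mostly at the highest concentrations.

The first question is whether tagging every copy of protein 7 prevents phage production. This protein helps initiate assembly, so a severe defect would leave little to detect. However, its amino terminus tolerates fusions considerably larger than thirteen residues, and infection is mediated by protein 3 at the opposite end. Your insertion also leaves the junction with gene 9 intact. Yield might fall somewhat, making equal volumes unequal in particle number, but it would probably have to fall by orders of magnitude to erase the contrast.

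The second is whether enough biotin gets attached and remains available for capture. Protein 7 is made without a cleaved signal peptide, and the tag should have an opportunity to meet the cytoplasmic ligase before assembly. Native ligase levels may give only partial labelling, but with about five copies per particle, even a few percent of tags modified would make many phage capturable. Free biotin from the medium could compete, although most leaves with the PEG supernatant. Drain the pellets well and avoid milk as the blocker.

I expect the tagged phage to give a clearly higher signal on streptavidin, declining with dilution after any initial plateau. Untagged phage should stay near background, as should both preparations in uncoated, blocked wells. That pattern would support accessible biotin on the tagged particles. Normalise to particle concentration if you want a quantitative comparison, bearing in mind that this ELISA alone won't give the fraction labelled.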